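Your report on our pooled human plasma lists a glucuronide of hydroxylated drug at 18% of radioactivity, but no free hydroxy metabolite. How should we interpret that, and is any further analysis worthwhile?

The likeliest explanation is that the hydroxy metabolite is glucuronidated almost as fast as it forms, so too little circulates for us to detect. This is common. However, an unstable metabolite can also vanish during lengthy preparation without lowering radioactivity recovery. An N-hydroxymethyl compound, for example, can lose formaldehyde and be counted as N-desmethyl drug. For now, read the result as "not detected in processed extracts."

If the pool represents AUC, 18% exceeds the 10% threshold for a major metabolite in ICH M3(R2). However, ether glucuronides are generally of low concern and rarely need separate safety studies. I would do some limited follow-up:

- Confirm the assignment by incubating an aliquot with β-glucuronidase at 37 °C overnight, alongside an enzyme-free control. The peak should give way to hydroxylated drug (or its breakdown product), whose MS/MS spectrum can help locate the oxidation. If it resists, try another enzyme source and consider an N-glucuronide or a rearranged acyl glucuronide. The latter would need more safety attention.
- Compare its MS response in human and toxicology species plasma, using matrix-matched AUC pools, to assess coverage without a standard.
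- Review the excreta profiles, since these show the pathway's contribution to clearance. Free hydroxy metabolite in feces may come from bacterial hydrolysis of the conjugate.

A targeted LC-MS/MS search for the free metabolite is worthwhile mainly if it is likely to be pharmacologically active or unstable, particularly if the drug is also N-demethylated. Use untouched aliquots near Tmax, because pooling can dilute a brief peak below detection. Precipitate them cold, skip evaporation and analyze promptly alongside fully processed portions.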